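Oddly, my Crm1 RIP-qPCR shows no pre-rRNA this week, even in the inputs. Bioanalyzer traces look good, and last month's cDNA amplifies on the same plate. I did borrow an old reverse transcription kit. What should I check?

Check which primer the borrowed kit uses. If it's oligo(dT), that is very likely your answer, because most pre-rRNA has no poly(A) tail. Repeat with random hexamers or your gene-specific reverse primer. Good traces and working old cDNA already point to the reverse transcription step.

If the priming was right, consider these in order:

- The enzyme or another component has deteriorated. Use a fresh kit, including fresh DTT and dNTPs.
- The protocol differs from your usual one. Check whether primers must be added separately, use the enzyme's specified temperature, and give hexamers 10 minutes at 25°C first.
- This week's RNA carries an inhibitor or active DNase. Dilute it tenfold or clean it on a column.

One experiment separates these. Reverse transcribe one new input and, if any remains, last month's RNA with both the borrowed kit and a trusted one. Assay pre-rRNA and an abundant mRNA, including no-RT controls. If the borrowed kit gives mRNA but no pre-rRNA, it's priming. If it gives neither from either sample, it's the kit. If only the new RNA fails with both kits, it's the preparation.

Keep your IP RNA at -80°C until the inputs work, since you probably won't need to repeat the RIP. When you rerun it, heat RNA and primers at 65°C for five minutes and chill first, which helps with structured pre-rRNA.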